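Can a step meant to help a protein reach its destination stop it from getting there? Biochemists often precipitate newly made proteins from a cell extract and unfold them in urea, to ease their passage into mitochondria. With some strong targeting sequences, import falls instead, probably because helpers picked up in the extract have been stripped away. Clearing an obstacle can also clear away something the process needs.

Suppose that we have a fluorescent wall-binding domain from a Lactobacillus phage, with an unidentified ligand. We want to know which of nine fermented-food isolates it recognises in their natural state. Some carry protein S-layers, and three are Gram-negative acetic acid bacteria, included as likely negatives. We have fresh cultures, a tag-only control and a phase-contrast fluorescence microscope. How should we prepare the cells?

These cells wear different coats, and it is tempting to loosen them all so that the probe has equal access. But such a treatment cannot tell an obstruction from a binding partner.

The customary choice, EDTA, would be our urea. The lipopolysaccharide and S-layer material it dislodges would correspond to the lost helpers, though here they might be the target itself. Our list of recognised isolates would come out short. This happens with an S-layer homology domain, which can label untreated E. coli and Geobacillus but neither in EDTA, probably through ligand loss. For our domain it is a suspicion to test.

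Let untreated cells define the range, then, for all nine isolates, including the three we expect nothing from. Divide each washed exponential-phase culture, and start with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with or without 10 mM EDTA. After an hour at 37°C and two washes, score intact cells against the tag-only control. An isolate that glows only when untreated belongs on our list.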